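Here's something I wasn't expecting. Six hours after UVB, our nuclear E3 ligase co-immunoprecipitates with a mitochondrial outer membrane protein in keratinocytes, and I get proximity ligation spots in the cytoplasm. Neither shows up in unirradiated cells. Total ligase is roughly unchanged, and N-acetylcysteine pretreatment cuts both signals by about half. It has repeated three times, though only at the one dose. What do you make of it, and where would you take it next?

It looks like a real, partly oxidant-dependent relocation of some ligase to mitochondria. The main alternative is leakage from early apoptotic nuclei, which N-acetylcysteine could also reduce.

I'd first run 1, 2, 4 and 6 hours at your dose and a lower one, with and without 20 µM Q-VD-OPh. Pair the proximity ligation with TOM20, cytochrome c and a soluble nuclear reporter, including ligase knockdown as a specificity control. Mitochondrial spots that precede cytochrome c release and survive caspase inhibition argue for regulated recruitment. Spots confined to dying cells suggest leakage.

If it holds, ask whether the partner is a substrate. Compare its abundance and ubiquitination, using a denaturing pulldown, in depleted cells rescued with wild-type or catalytically dead ligase. If neither changes, it may be a docking site.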